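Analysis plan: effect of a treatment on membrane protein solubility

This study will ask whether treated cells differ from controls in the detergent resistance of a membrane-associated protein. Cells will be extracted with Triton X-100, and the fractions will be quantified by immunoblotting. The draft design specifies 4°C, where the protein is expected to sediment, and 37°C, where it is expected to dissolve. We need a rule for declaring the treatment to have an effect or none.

The primary outcome will be the pellet-to-soluble ratio at a third, intermediate temperature. Agreement at 4°C and 37°C is insufficient, because samples that dissolve at different points between them give the same pattern at both. For example, wild-type and LpBBS2 mutant Lotmaria passim are indistinguishable at those temperatures, whereas at 20°C their acylated reporters are mainly insoluble in wild type and soluble in the mutant.

Treated and control cells will be processed in parallel at 4°C, 20°C and 37°C. After washing, they will be suspended at 10⁷/mL in 150 µL of PBS containing 1% Triton X-100 that has already reached the assigned temperature, and kept there for 10 minutes. A 5-minute spin at 1,000 × g will give the pellet, which will be made up to the same volume. The supernatant will be cleared for 10 minutes at 17,000 × g at the assigned temperature. Equal volumes of the two fractions will be blotted.

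Cytosolic GFP will serve as the lysis control in both groups. It should be soluble at all three temperatures, and any run in which it is retained in the pellet will be repeated.

The first run will establish whether 20°C suits this protein. If it has already dissolved in both groups, the middle temperature will be reduced. If it has not begun to dissolve in either, the temperature will be increased. The chosen value will be fixed before the biological replicates are collected.

For each replicate, we will divide the background-corrected pellet signal by the soluble signal, and we will report the difference between groups with its confidence interval. A reproducible shift at the intermediate temperature will be declared altered detergent resistance even when the endpoints match. We will declare resistance unchanged only if the groups agree closely at all three temperatures.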